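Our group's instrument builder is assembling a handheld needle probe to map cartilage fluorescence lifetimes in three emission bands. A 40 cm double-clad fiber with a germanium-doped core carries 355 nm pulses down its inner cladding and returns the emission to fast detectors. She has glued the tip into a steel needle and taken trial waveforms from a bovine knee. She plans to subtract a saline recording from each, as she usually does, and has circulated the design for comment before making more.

Lengthen the fiber to about 1.6 m and select the cartilage signal by arrival time. Fiber fluorescence overlaps the tissue bands, and subtraction looks unavoidable if one pictures the entire fiber glowing. Under cladding illumination, though, most of it originates at the coupling end and reaches the detectors first. Cartilage light lags by the round trip, about 10 ns for each meter. At 40 cm the pulses are only 4 ns apart and merge, so any drift in the blank becomes a lifetime error. At 16 ns apart, the burst has time to fade.

Align the launch to keep light out of the core. Begin each gate at the minimum before the cartilage pulse rises, and extend it through five to seven lifetimes. The lifetime is the baseline-corrected centroid minus an offset, calibrated in each band with a known dye.

Check the glue too, because fluorescence at the tip arrives with the cartilage signal and cannot be gated away. The approach has little testing across designs, so require a flat gated blank and lifetimes that hold steady as tip distance changes.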